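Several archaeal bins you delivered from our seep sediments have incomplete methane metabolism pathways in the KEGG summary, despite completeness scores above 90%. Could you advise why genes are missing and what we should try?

The likeliest explanation is that the KEGG summary understates what is there. Its methane map combines pathways that no single organism has in full, while completeness scores estimate overall genome recovery and don't guarantee any particular gene.

- Some absences are expected. Seep archaea are often anaerobic methane oxidizers (ANME), which run methanogenesis in reverse. ANME-1 typically lacks mer, and many ANME lack hydrogenases, so compare each bin with its closest GTDB relatives.
- Annotation can miss divergent genes. Rerun KofamScan, inspect hits just below the thresholds, and search the bins with tblastn using proteins from a close relative.
- Genes can be lost in assembly or binning, especially where strains coexist. Search the whole assembly, and restore contigs only if coverage, taxonomy and read pairs support it.

I would start by listing gaps in mcrABG, mtr, mer, mtd, mch, ftr and fwd/fmd, then searching the whole assembly for those genes. A hit within the bin points to annotation, a matching unbinned hit points to binning, and an absence shared with relatives is probably biological. For important gaps that remain, try targeted reassembly or long reads, and report them as "not detected" in the meantime.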